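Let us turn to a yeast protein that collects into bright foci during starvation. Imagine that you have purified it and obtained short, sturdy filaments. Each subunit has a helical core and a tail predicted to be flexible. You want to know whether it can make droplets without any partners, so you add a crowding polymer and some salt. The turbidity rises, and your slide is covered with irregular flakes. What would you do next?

You should ask what you actually crowded. Those were filaments, in which the tails may be locked away. A cell may use chaperones to release subunits, but your tube has none, so the flakes say little about what free subunits can do.

Release them yourself. Raise urea stepwise until light scattering shows that the filaments have gone, and confirm by circular dichroism that the core remains folded. Stop there, because extra urea works against droplets.

Now remember two things: urea goes in before the crowder, and it stays in. If your target is 3 M, put the protein in 4 M urea, then add an equal volume of buffered 2 M urea, 20% PEG 8000 and 200 mM NaCl. Look for spheres after fifteen minutes, alongside samples lacking urea, lacking PEG and salt, or lacking all three.

Could you merely have denatured it? Droplets from a nonpolymerizing mutant without urea would argue otherwise. And if the core melts before the filaments separate, or polymerization itself drives condensation, you need another approach.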